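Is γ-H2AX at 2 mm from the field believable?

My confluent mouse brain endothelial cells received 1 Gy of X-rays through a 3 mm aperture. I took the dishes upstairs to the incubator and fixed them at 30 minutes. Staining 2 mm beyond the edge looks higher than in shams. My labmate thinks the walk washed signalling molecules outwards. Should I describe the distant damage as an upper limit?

Best answer: No, it is more likely an underestimate. Cells seem to regenerate the signal as they relay it, so it can travel millimetres without stirring. Your walk probably weakened that relay by mixing locally accumulated messengers into the bulk medium, a loss that shams cannot reveal.

The evidence is narrow and supplies no correction factor. Check by fixing some dishes where they were irradiated, after 30 warm, motionless minutes, while others go upstairs. Subtract handling-matched sham percentages, then subtract the upstairs result from the stationary result at 1.5–3 mm.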